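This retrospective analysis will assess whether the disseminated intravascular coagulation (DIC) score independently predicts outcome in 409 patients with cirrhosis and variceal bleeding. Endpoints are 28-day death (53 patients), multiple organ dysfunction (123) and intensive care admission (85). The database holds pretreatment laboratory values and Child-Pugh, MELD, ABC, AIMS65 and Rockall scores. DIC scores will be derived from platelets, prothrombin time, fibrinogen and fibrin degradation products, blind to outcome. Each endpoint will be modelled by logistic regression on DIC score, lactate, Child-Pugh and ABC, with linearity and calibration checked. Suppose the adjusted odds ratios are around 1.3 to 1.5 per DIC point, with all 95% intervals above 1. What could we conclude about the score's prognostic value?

Each adjusted odds ratio compares patients who differ by one DIC point but have the same lactate, Child-Pugh and ABC values. Ratios of 1.3 to 1.5 mean 30% to 50% higher odds per point. Provided the linearity checks are satisfactory, a two-point difference corresponds to roughly 1.7 to 2.3 times the odds, which is a clinically meaningful gradient.

The main question for interpretation is whether the score simply restates the severity of liver disease. Cirrhosis lowers platelets and fibrinogen and prolongs prothrombin time, and prothrombin time also contributes to Child-Pugh. However, Child-Pugh is in the model, so the DIC coefficient reflects information beyond what that score captures. Overlap between predictors tends to widen their intervals, and intervals that remain above 1 would show that enough distinct information survives. Some of it may reflect hepatic dysfunction or portal hypertension that Child-Pugh grades only coarsely. That would matter for a claim that intravascular coagulation causes deterioration, but a prognostic marker is informative whichever process it tracks.

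The data can support models of this size. Even the smallest endpoint, with 53 deaths, provides about 13 events for each of the four predictors, although its estimate will probably be the least precise. The laboratory values precede treatment, and scoring is blind to outcome. Because the three endpoints will involve many of the same patients, their agreement will be read as consistency within one cohort.

We would therefore conclude that a higher pretreatment DIC score independently predicts 28-day death, multiple organ dysfunction and intensive care admission in this cohort with cirrhosis and variceal bleeding. It carries prognostic information beyond lactate, Child-Pugh and ABC, with each additional point associated with roughly 30% to 50% higher odds of each outcome.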